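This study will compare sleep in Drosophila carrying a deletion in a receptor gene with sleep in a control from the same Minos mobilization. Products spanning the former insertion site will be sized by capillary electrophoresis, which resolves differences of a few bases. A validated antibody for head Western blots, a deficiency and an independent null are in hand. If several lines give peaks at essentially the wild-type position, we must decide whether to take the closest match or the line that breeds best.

The natural first choice would be the closest peak, but neither criterion shows that the receptor is made. A Minos line can lack detectable protein after complete excision, with no coding change found. Finer sizing does not address this, because it still describes only the amplified stretch. A defective control could conceal a real effect on sleep.

We will therefore qualify candidates by protein before recording. Head extracts from homozygotes will be blotted beside wild type and the null, with a loading control, using independent preparations.

Any line with reproducibly low signal will be withdrawn as a control and crossed to both the deficiency and the null. We will score protein and sleep in the progeny. Complementation will point to a background mutation or an assay problem. A line that fails to complement will be kept as an allele and tested for cDNA rescue, and the remaining lines will then be blotted.

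Among lines with normal sequence, protein and sleep, we will use the one that breeds best.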